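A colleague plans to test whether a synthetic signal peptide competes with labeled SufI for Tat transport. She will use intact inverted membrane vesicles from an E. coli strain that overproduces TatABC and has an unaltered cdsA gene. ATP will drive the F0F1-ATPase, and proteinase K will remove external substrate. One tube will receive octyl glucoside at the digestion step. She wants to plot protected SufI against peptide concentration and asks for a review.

Most people would simply titrate the peptide into the vesicles as prepared, and that is correct here. The mention of octyl glucoside may bring MPIase to mind, since E. coli Tat proteoliposomes reconstituted from that detergent are essentially inactive until the glycolipid is supplied. Her detergent, however, only opens a control sample after transport is over. The working vesicles are intact and come from cells with native cdsA, so they already have the MPIase they need.

She should incubate each reaction for 45 minutes at 37°C with 1 mM ATP, 1 mM MgSO4 and an ATP-regenerating system. A 20-minute digestion at 25°C with 0.5 mg/mL proteinase K follows. Alongside her detergent tube, she should include twin-lysine SufI, a protonophore and membranes lacking TatABC. A twin-lysine version of the competing peptide will help distinguish competition from nonspecific effects on the membrane.

The plan is approved with no lipid supplement or fusion step. She should run the titration and normalize total protected SufI to the reaction without peptide.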